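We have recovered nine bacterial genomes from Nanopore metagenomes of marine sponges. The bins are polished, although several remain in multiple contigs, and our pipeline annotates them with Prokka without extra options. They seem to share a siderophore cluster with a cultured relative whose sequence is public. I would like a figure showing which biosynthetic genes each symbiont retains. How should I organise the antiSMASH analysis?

Go back to each bin's nucleotide FASTA and run:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir bin01_out bin01.fna`

This choice of input matters most. Prokka places RNAs first and rejects coding sequences that overlap them, so a dubious tRNA on either strand can cost you a whole enzyme. antiSMASH skips gene finding on annotated records, and your figure would show the omission as a loss in that symbiont.

Treat the cultured relative's DNA identically, since public annotations can have the same defect, but retain its curated names. Match genes by protein similarity and order, then add your locus tags by position and strand, flagging disagreements.

Before drawing any empty box, run tblastn and examine the DNA between the expected neighbours. If a gene-sized space holds only a tRNA, see whether Prokka with `--cdsrnaolap` restores the gene. How often this happens is unknown, so check each case.

Use separate symbols for present, present with an annotation conflict, disrupted, absent and unresolved. The last applies wherever a contig stops short of the expected position.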